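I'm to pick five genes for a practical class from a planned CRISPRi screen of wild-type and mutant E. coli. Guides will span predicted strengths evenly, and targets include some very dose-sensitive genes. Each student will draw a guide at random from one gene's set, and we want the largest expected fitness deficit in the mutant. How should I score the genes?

The obvious score is the area between fitness curves, which makes me pause, since averages shrink any effect confined to a narrow stretch. If a gene is so sensitive that most guides flatten both strains, only its weakest guides can separate them, and area may overlook it. That could well happen here.

But would I want such a gene? Most students would draw a guide that cripples both strains equally. With strengths evenly covered, the expected gap for a random guide is the mean gap across the range, which is exactly what area measures.

I'll fit both curves, average mutant minus wild-type fitness across strengths, and take the five most negative scores.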